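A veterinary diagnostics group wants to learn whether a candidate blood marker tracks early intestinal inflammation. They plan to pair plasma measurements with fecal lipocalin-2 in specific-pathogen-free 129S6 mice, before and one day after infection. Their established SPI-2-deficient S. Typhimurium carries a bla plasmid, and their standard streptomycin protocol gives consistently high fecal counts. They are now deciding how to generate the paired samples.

Fecal lipocalin-2 comes at the end of a chain. An antibiotic thins the microbiota, Salmonella expands, some bacteria express SPI-1 and invade, and the mucosa responds. Plate counts verify only the expansion.

The later links depend on which residents survive. After streptomycin, a SPI-2 mutant can be abundant yet provoke almost nothing by day one, despite functional SPI-1. Both sampling times would then represent uninflamed gut, and even a good blood marker would appear useless.

It follows that the group should choose its pretreatment by the inflammation that results. Ampicillin spares a different community and can yield about two orders of magnitude more day-one lipocalin-2.

Because the drug lingers, first confirm the strain's existing resistance. Gavage every mouse once with 20 mg ampicillin sodium salt in 50 µL sterile water. After 24 hours, take baseline samples and give 5 × 10^7 CFU orally.

Support comes from few colonies, so run a local pilot. Require low baseline lipocalin-2, then day-one values well above 200 ng/g, about 10^9 CFU/g feces, and histological cecal inflammation.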